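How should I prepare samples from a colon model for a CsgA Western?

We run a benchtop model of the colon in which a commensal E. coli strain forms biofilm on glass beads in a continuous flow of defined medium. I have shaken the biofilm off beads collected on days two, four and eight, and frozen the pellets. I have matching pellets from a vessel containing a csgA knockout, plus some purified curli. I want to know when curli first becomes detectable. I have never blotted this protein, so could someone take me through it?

Use the standard preparation for cultured bacteria, with one formic acid treatment.

The thing to establish in any gut project is whether the sample contains intestinal tissue. Curli in cecum or colon can withstand one treatment and never leave the well, which produces a false negative at the monomer position. That material gets three successive rounds of acid, freezing and lyophilization. Your biofilm grew on glass in defined medium, so it is a bacterial culture, and there is no reason to budget the extra two days.

1. Resuspend the pellets thoroughly and take equal amounts of biomass from each time point and from the knockout. Split each sample between two tubes.
2. Spin them down, wash with water and remove the liquid.
3. Working in a fume hood, disperse one pellet from each pair in 90% formic acid. About 100 µL is enough for a small pellet. Treat some purified curli too. The acid is needed because SDS alone does not dissociate the fibers.
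4. Freeze the acid suspensions and lyophilize them to dryness in equipment that tolerates acid.
5. Take up both the residues and the untreated pellets in equal volumes of SDS sample buffer. If the blue dye turns yellow, acid remains and should be neutralized.
6. Spin briefly and load equal volumes promptly on a 12% gel.
7. Transfer the whole gel, including the wells, then block and probe with your CsgA antibody.

Look for a band at roughly 15–17 kDa that lines up with the standard and is missing from the knockout. You may also see a dimer. A band that appears or strengthens with acid indicates that the CsgA was polymerized. The earliest sample showing that pattern is your first time point with detectable curli, and you can report earlier blank lanes as below detection.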